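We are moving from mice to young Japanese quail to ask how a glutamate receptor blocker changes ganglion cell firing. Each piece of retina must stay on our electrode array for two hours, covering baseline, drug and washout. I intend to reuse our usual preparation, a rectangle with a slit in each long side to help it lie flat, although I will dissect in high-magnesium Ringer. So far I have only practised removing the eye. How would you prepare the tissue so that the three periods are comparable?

Replace the slit rectangle with a smoothly rounded piece. In chick retina, corners and minor injuries tend to set off spreading depression, a depolarising wave that can silence the entire preparation. Raised magnesium does not reliably prevent it. In your experiment, such a wave could pass for a drug effect or a failed washout.

Under infrared, in oxygenated high-magnesium Ringer, flatten a dorsal slab on filter paper and note any places that fold. After removing the outer coats and pigment epithelium, cut a piece 2–3 mm across that excludes those places, settling for less if you must. Curve off all the corners before transfer, omit the slits, and draw the orientation. Move it on a spoon and smoothly trim away any forceps damage. Give it about 30 minutes to attach, and record in normal magnesium.

The advice comes from experience with young chicks, so its extension to quail is plausible but unproven. First run a full-length session without drug, checking for steady flash responses. If a milky front appears, examine its origin for damage to avoid next time.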